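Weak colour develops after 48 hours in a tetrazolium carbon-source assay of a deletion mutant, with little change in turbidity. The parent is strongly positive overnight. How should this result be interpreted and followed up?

I'd score this as strongly impaired, with no demonstrated growth. Tetrazolium reports reducing activity, so cells can slowly build up colour without multiplying, and a faint signal at 48 hours doesn't mean the deletion failed.

The likeliest explanation is background respiration from stored reserves or carried-over medium. Next comes slow oxidation of the substrate through another enzyme or transporter, or use of an impurity. Some substrates, particularly pentoses, also produce colour without cells. Repeat in triplicate with twice-washed cells at matched density, including the parent, mutant without carbon, and substrate plus dye without cells. Similar colour without carbon means background, which a lighter inoculum or an hour or two of starvation should reduce. Colour without cells is chemical and should be subtracted. Colour needing both cells and substrate suggests residual metabolism, worth checking with a second substrate lot.

Then test growth directly in dye-free minimal medium with about 0.2% substrate, starting near OD600 0.01 and following OD or viable counts for 72 hours. Include a permissive carbon source to show that the mutant is healthy. If it grows, isolate colonies, check the deletion by PCR and retest. A parent band indicates contamination, while faster regrowth with the deletion intact suggests a suppressor.

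If it stays flat, report it as growth-negative with weak, delayed dye reduction, and complement the gene to tie the defect to the deletion.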